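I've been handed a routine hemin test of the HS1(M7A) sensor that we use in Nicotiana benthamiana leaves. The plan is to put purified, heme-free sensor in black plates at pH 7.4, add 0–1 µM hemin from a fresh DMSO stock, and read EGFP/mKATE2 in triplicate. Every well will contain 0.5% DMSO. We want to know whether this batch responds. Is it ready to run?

The usual worry would be solvent affecting fluorescence, but DMSO is equal throughout. What catches my eye is hemin as the positive control, since an added reagent underperforms whenever something shields its target. Coarse cellulose gives low sugar yields in acid, probably because the acid is slow to reach the particle interiors. Leaf discs can likewise ignore surfactant-free hemin, probably through poor uptake. That varies by lab, so with discs I'd check it against 5-aminolevulinic acid to raise heme and gabaculine to lower it, reading outside the nucleus.

All of that requires a barrier, though, and my sensor is purified. Protein and hemin will share one solution, with no cuticle, wall or membrane between them. Adding hemin is the direct test of this batch.

It's ready. I'll mix, let binding equilibrate, read both channels and look for a ratio that falls with dose.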